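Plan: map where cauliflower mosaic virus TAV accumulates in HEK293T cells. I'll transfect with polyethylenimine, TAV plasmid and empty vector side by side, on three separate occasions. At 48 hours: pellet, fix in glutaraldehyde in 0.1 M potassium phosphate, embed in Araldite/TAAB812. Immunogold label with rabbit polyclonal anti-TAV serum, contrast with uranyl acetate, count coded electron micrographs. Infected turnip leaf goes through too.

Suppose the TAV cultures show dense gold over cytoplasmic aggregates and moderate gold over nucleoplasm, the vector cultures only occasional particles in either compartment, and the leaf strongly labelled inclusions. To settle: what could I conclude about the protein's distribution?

The vector cultures share the cell type, polyethylenimine exposure, fixation, resin and serum with the TAV cultures, so background from those sources should largely cancel. The main thing they may lack is the aggregates themselves, and dense protein could bind rabbit antibodies nonspecifically. To explain the result, however, that binding would have to be intense in aggregates while sparing the other protein-rich structures of control cells. It would also leave unexplained the labelled nucleoplasm, which has a direct counterpart in the controls. TAV is the matrix protein of viral inclusions, and the leaf shows that those inclusions label after this processing. Stickiness is therefore an unlikely explanation.

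Labelling efficiency is less likely to cancel between compartments. Glutaraldehyde and epoxy mask many epitopes, gold reports only those exposed at the section surface, and packed TAV may be recognized differently from dispersed TAV. This could distort the density ratio appreciably, but it would not create nuclear signal confined to TAV cultures. Density also differs from total amount, since a moderately labelled nucleus may occupy far more volume than the aggregates.

The supported conclusion is that, at 48 hours in transfected HEK293T cells, TAV accumulates in cytoplasmic aggregates and is also present in the nucleoplasm, with the highest density of detectable antigen in the aggregates. The counts do not establish what fraction of the protein lies in each compartment, or that the aggregates function like the inclusions of infected turnip.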